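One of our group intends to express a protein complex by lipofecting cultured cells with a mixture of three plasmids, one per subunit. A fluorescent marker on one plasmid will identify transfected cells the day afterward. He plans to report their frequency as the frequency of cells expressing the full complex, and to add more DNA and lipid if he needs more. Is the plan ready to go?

A quick count of fluorescent cells would credit them all with three subunits on the evidence of one. In A549 cells, a day after unoptimized Lipofectamine 2000 transfection with matched backbones, only about half of expressing cells show all three plasmids. With four, it is about a third. Some of the rest perhaps express the remaining plasmids at undetectable levels.

His fallback is also doubtful. In that system, more DNA and lipid raise plasmid copy number without raising co-expression. Electroporation does benefit from extra DNA, but that is no reason to increase a lipofection dose.

The proportions for his cells and reagent need measuring. He should give each plasmid a distinguishable reporter and transfect 2 µg in total per million cells. Single-plasmid samples provide the spectra for unmixing, and samples given two of the three set the gate for the omitted one. He can then calculate the share of marker-positive cells that are positive for everything.

If that share is high enough for his claim, he can return to the single marker. Otherwise, he should report the frequency of triple-positive cells and scale his cultures from it.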